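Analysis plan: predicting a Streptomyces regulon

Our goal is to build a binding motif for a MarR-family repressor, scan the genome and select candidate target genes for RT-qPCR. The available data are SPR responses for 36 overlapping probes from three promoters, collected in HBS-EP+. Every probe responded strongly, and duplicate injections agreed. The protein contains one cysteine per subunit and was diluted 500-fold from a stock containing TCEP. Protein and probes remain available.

**Validate the input first.** Motif fitting will wait for a reduced screen. Little TCEP remains after dilution, and a lone cysteine can join dimers into heavier species that obscure sequence preference. Agreement between duplicates cannot exclude this, and a motif trained on false positives would misdirect the whole genome search.

We will pre-reduce the protein and rerun all probes with fresh 1 mM DTT in sample and running buffers. Protein concentration and salt will stay fixed, with no competitor added.

**Decide.** If binding narrows to a few probes, we will exclude the original responses from motif fitting. If nothing changes, we will examine charge effects, aggregation and chip binding. Because the precedent is a single repressor, nonreducing SDS-PAGE will check for reducible species.

**Define sites.** We will screen reduced protein at 10, 100 and 1,000 nM with an unrelated control. Late, reference-subtracted responses will be divided by captured DNA response × (dimer mass/probe mass) × 0.78. Positives will be truncated and aligned.

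**Predict targets.** Only those sites will seed the genome scan and guide RT-qPCR selection.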